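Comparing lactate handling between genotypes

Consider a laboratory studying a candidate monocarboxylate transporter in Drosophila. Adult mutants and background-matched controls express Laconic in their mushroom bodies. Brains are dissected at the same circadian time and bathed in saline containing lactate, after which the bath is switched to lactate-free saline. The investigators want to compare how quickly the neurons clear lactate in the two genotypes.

The preparation should follow from the quantity being measured. When that quantity is a relative resting level, investigators often commit to live imaging needlessly. Adult brains dissected in PBS and fixed for 30 to 45 minutes in ice-cold 4% paraformaldehyde can retain genotype differences in the mushroom body Laconic signal.

The quantity in this example is a clearance rate. Fixation stops the process of interest, and there is no established basis for deriving rates from fixed ratios. Conventional live recording is the correct choice.

Secure each brain in a perfusion chamber, record a baseline, apply lactate until the signal levels off, and continue recording throughout washout. Hold temperature, pH and flow constant, and make sure the bath exchanges faster than the signal recovers. Calculate background-corrected YFP/CFP in the same lobe for every frame. The ratio falls during loading and rises as lactate leaves or is consumed.

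Estimate one recovery half-time per brain and compare genotypes. A longer half-time suggests slower clearance, provided that loading was similar and did not saturate the sensor.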